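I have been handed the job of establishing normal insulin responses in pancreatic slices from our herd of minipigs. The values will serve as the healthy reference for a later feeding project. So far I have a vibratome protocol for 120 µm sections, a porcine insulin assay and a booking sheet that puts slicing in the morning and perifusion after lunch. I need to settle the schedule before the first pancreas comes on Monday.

That afternoon slot worries me. Human slices respond weakly to glucose just after sectioning, apparently even after hours in buffer, and improve by the next day. If pig tissue behaves similarly, I would set "normal" too low. I will move the reference measurement to about 24 hours after cutting, keeping the slices well oxygenated in shallow medium on gas-permeable dishes. The human evidence is slim and may not transfer, so I will initially keep the afternoon run too, alternate consecutive slices between the two days, and compare stimulated-to-basal insulin ratios within each animal.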